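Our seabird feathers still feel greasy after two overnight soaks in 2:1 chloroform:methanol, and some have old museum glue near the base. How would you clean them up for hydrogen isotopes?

I'd cut off the glued part, then wash the rest in several changes of fresh solvent with agitation. Long, still soaks can leave dissolved oil to coat the feather again as it dries.

1. Cut at least 5 mm beyond the visible glue. A UV torch helps, as many old adhesives fluoresce. Your soaks may have spread soluble glue, so favour distal vane, sampling the same position on each bird.
2. Sonicate each feather in about 10 mL of 2:1 chloroform:methanol for 10 minutes, three times, with fresh solvent each time. Work in a fume hood and use glass vials with PTFE-lined caps, since plasticisers can leave a greasy film.
3. Rinse with clean solvent as you lift the feather out. Evaporate some of the last rinse on a watch glass beside a solvent blank, and keep washing if it leaves more residue.
4. If the feather is still tacky, try hexane for waxy preen oil, then ultrapure water for salts and water-soluble grime. Avoid detergent, which can shift δ²H.
5. Dry for 48 hours in the hood, then weigh your usual amount, typically 0.35 mg, into silver. Equilibrate beside your keratin standards for at least 96 hours, and dry and run them together.

If you have to use the glued portion, test solvents on an offcut. Warm water softens animal glue, acetone removes cellulose nitrate and Paraloid, and ethanol usually shifts shellac. Animal glue is the one to watch, because it survives chloroform:methanol and adds protein hydrogen of its own. Flag those samples and compare them with glue-free vane.

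Try the procedure on two or three expendable feathers first. If an extra wash leaves δ²H unchanged within about 3‰, apply the procedure to the whole set. Get the curator's agreement before cutting, and handle the feathers and washings as toxic, since old skins often carry arsenic or mercury.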